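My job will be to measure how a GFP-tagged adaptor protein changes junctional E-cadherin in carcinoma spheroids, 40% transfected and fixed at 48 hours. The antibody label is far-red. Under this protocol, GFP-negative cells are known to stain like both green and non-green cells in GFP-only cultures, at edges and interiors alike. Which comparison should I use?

GFP bleeding into the antibody channel is the usual fear, but far-red is well clear of it. More to the point, the obvious reference cells touch the expressing ones, and a baseline that responds along with the treatment can erase or flip a difference. With focal adhesion kinase, it is the negative cells that can lose E-cadherin, making the transgene look protective.

For that to mislead me, though, my negatives would have to differ from cells in control cultures. With this construct, readout and timing, they don't, and GFP alone makes no difference either.

I'll therefore compare green cells with non-green cells in the same spheroid, at matched positions, and summarise the difference for each independent transfection.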